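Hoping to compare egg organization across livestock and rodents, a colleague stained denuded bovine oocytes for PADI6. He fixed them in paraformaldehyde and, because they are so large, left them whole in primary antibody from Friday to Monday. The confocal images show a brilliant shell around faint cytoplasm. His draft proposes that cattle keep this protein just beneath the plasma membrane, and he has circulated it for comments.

The weekend incubation puts that claim in doubt. In mouse oocytes fixed this way, lattice proteins can acquire an artificial shell after one night in antibody, or even in plain buffer before staining. Findings vary among laboratories, and cattle oocytes may tolerate or need longer incubations, so he must test the timing himself.

He should fix a fresh batch in 4% paraformaldehyde, wash, and permeabilize in 0.5% Triton X-100, allowing 30 minutes for each treatment. After brief blocking washes, half should go directly into primary for one hour at room temperature, followed by washing and an hour of secondary. The remainder should receive the identical stain after a night in buffer.

In unsaturated equatorial images, he can then divide average cortical brightness by average interior brightness, omitting any nucleus. If waiting raises that value, handling is contributing to the shell. If both groups have shells, real enrichment and limited penetration both remain possible. Either way, the draft needs stained sections, which expose the center directly, before it claims a species difference.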